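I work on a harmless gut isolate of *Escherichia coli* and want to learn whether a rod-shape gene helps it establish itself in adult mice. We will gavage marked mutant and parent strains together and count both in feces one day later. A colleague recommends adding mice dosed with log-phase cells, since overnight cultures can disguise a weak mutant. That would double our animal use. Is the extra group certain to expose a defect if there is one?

No, it is not certain. In infant mice, a *Vibrio cholerae* shape mutant can colonize nearly normally from overnight culture and yet lag about 50-fold from exponential culture, and competing both phases exposes that defect. Whether commensal *E. coli* in adult mice behaves similarly is unsettled. The extra group answers one specific question, which is whether stationary-phase dosing is hiding a defect in your assay. You need that answer before dismissing a shape gene.

Here is how I would get it.

1. Grow mutant and parent separately in LB at 37°C. Prepare overnight cultures, plus fresh cultures harvested at an OD600 of about 0.2 to 0.3. Take most care over this harvest, because diluting an overnight culture just before gavage does not make it exponential.
2. Adjust both preparations to your model's usual viable dose, so that the groups differ in growth phase and have similar cell numbers.
3. Mix mutant and parent 1:1 within each phase, and plate each mixture to measure its actual ratio.
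4. Promptly gavage separate groups with equal volumes. House the groups apart so that they do not exchange bacteria.
5. Collect feces at 24 hours, homogenize them, and plate dilutions to count each strain by its marker.
6. Divide every animal's mutant-to-parent ratio by the ratio in the mixture it received.
7. Calculate the geometric mean for each phase, and compare the groups using a Mann-Whitney U test.

A clearly lower index from growing cells shows that the overnight preparation masks a defect. Indices near 1 in both groups support a minor role during the first day. Request animals for both groups, and hold your verdict on the gene until you have both indices.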